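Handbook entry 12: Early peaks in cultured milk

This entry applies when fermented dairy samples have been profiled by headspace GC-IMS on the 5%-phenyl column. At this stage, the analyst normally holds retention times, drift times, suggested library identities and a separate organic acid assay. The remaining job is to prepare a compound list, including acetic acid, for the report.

Confirm that acetic acid is detectable in your matrix before labeling it, since even 700 mg/L may give no signal.

1. Run acetic acid, ethyl acetate and diacetyl individually. The latter two can mimic three acid peaks, though this varies between laboratories.
2. Measure a comparable low-yeast product containing at least as much acid. Missing peaks there argue against the assignment.
3. In that event, report the assay's acid value and tentatively rename only peaks matching your aroma standards, because position alone proves little.
4. Where diacetyl overlaps the acid, try a polar column or, if permitted, a drift tube near 120 °C to separate them.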